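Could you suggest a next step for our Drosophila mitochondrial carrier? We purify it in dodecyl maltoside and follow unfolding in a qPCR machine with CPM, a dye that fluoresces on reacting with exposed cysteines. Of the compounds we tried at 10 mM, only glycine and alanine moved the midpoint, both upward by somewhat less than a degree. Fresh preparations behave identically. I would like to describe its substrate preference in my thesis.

First find out whether other carriers respond the same way. Whether you read unfolding by dye or intrinsic fluorescence, 10 mM glycine or alanine can give roughly 0.5–1°C of nonspecific stabilization. Repeatability, similar structures and negative results elsewhere cannot exclude that. Assay ADP/ATP, phosphate and dicarboxylate carriers beside yours in matching conditions, with 0, 10 and 50 mM compound, measuring shifts from each protein's own baseline. Shared shifts are probably nonspecific, whereas a clearly selective one merits transport assays. Until then, claim no substrate preference in your thesis.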